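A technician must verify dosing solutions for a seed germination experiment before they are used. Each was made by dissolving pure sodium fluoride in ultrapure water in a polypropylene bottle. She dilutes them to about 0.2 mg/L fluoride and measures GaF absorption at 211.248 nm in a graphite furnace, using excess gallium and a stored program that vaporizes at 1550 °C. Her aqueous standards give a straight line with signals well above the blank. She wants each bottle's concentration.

Question 1. Most people would simply read the concentrations from the aqueous calibration. Is that right here?

Answer. Yes. Samples and standards are both fluoride in pure water, so they respond alike. Any sensitivity lost by running above the optimum temperature is lost equally from both, and she has signal to spare.

Question 2. When would 1550 °C give misleading results?

Answer. It would be risky if the samples contained calcium or phosphate, as seedling extracts would. At such temperatures calcium lowers recovery, probably by diverting fluorine into CaF, while phosphate's overlapping absorption intensifies. She would then vaporize near 1300 °C, just hot enough for efficient GaF formation, dilute and use standard addition. Her bottles contain neither substance, so the extra heat has no such interference to activate.

Question 3. How should she finish?

Answer. She should keep the program and calculate c = (A_sample − A_blank)/slope from integrated absorbances, then multiply by the dilution factor. Her ordinary replicates, check standard and carryover blanks are sufficient.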